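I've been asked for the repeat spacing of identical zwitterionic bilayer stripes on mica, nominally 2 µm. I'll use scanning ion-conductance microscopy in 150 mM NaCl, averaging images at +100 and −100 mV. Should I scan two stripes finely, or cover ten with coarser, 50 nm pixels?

I'm imaging unlike materials, and a reading that responds to a side property can exaggerate their difference. Silencing reporters have a similar weakness: distant targets can look poorly silenced, possibly because translation continues after cutting.

Here the side property is charge. Pipette standoff is greatest over neutral surfaces and less for either sign, so these stripes will probably look too tall despite the averaging. That would spoil a thickness measurement. But I need a horizontal repeat, and raising every stripe equally cannot move their centres.

I'll take the wider scan with the ordinary averaged images. I'll draw a profile perpendicular to the stripes, locate all ten centres, and fit position against stripe number. The slope gives the spacing, with the location error spread over nine intervals and no standoff correction required.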